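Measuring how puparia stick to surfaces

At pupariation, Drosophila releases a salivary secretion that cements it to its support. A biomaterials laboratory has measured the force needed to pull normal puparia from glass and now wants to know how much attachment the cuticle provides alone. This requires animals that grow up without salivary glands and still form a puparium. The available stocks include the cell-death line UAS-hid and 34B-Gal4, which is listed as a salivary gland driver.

Success depends chiefly on the driver. A catalogue entry identifies a conspicuous site of expression, whereas hid can kill wherever it is expressed. Combining it with 34B, AB1, C147 or T155 yields no surviving larvae, presumably because essential cells die as well.

The suitable choice is hsp70-Gal4 built from the GawB vector, used without a heat pulse. It is continuously active in larval glands, possibly through a cryptic enhancer in the vector.

First establish with UAS-nuclear-GFP that only the glands are labelled in all three instars. Then cross the driver to a stock carrying both hid and the reporter. Raise the progeny at 25°C on moist, freshly mixed paste containing about equal amounts of dry yeast and water. Even during handling they must remain below 30°C, or Gal4 may be induced throughout the body. Before measuring adhesion, confirm that glands are missing from these larvae and visible in reporter-only controls.

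Survival and developmental delay are not well characterised, so rear a small batch before booking the force instrument.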